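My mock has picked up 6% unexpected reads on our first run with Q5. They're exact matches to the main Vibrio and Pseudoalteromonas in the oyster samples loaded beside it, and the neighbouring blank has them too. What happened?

Most likely a little oyster DNA or PCR product got into the neighbouring wells. Q5 errors wouldn't create exact matches to your samples or put them in the blank. The usual routes are splashes when peeling seals, multichannel pipetting and shared bead cleanups, especially before indexing.

The other candidate is index misassignment, though 6% is high for that. Map those ASVs against both the plate layout and the indexes. Physical transfer tends to fade with distance, whereas misassignment follows a shared i5 or i7. Rows and columns often share indexes, so check for a contaminated index primer too if a whole line is affected.

To find the step, amplify the mock aliquot you used, a fresh aliquot and water, away from any samples, then sequence them with unique dual indexes. If only the used aliquot carries the oyster taxa, discard it. If all are clean, suspect the original plate handling or indexing.

Next time, spin plates before opening, use fresh seals and filter tips, and leave empty wells around controls. Don't subtract those ASVs from the dataset, since they're real oyster residents. Broad patterns are probably usable, but samples may have leaked into each other too, so repeat any low-biomass ones or key rare detections from the extracts.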